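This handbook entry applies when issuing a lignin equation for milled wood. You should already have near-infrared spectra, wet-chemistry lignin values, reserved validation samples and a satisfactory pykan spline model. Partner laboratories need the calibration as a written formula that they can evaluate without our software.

1. Convert about ten seeds, rerunning at least three (including the worst and the chosen one) about six times each. Identical runs can yield good or useless equations despite matching network scores.
2. Save every equation immediately, because rerunning may not recover it.
3. Calculate validation fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², from equation predictions e and network predictions n, to expose bad copies.
4. Reject values below roughly 0.5. Check accuracy too, since this provisional limit catches only catastrophes.
5. Report spread and failures within and between seeds separately, because their causes differ.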